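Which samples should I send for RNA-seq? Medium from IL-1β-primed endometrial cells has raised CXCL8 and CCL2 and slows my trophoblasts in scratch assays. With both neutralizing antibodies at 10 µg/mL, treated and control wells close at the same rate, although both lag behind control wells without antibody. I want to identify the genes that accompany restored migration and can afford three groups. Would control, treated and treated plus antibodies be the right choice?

Your antibodies slowed the control, so matching it does not demonstrate recovery. Trophoblasts seem to require baseline CXCL8 and CCL2, and you could end up sequencing chemokine-deprived cells. First repeat the scratches in both media, halving each antibody and the pair stepwise to about 0.1 µg/mL. Include isotypes matched for total IgG, because this explanation rests on limited evidence and nonspecific effects remain possible. Find the smallest dose that returns treated closure to roughly that of control medium with isotype while sparing the controls. Confirm it on the batches you will sequence, and make that your third group.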